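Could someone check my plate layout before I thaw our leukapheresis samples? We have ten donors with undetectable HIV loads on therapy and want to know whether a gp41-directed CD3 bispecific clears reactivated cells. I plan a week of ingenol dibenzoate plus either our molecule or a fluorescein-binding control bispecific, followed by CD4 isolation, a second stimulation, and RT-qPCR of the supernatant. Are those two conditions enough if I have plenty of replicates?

Add vehicle and agonist-only conditions for all ten donors. Your ingenol is a PKC agonist, and pretreatment with one can reduce the RNA released at the second stimulation without any bispecific present. If your two conditions come out equal, you won't know whether the molecule failed or the agonist had already depleted or desensitized the responsive cells. More replicates cannot settle that. Comparing the combination with untreated cells won't help either, because it credits the agonist's effect to your molecule.

1. Divide each sample into replicate cultures of vehicle (V), agonist only (A), agonist with control (C), and agonist with your molecule (T). Keep antiretrovirals present and total bispecific concentrations equal in C and T.
2. Purify CD4 cells after seven days. Re-stimulate the same number of live cells from each condition, V included, and collect supernatant three days later.
3. Work out A/V per donor. Flag any fall larger than replicate scatter, choosing your criterion before looking at T.
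4. Look for C/A close to one. Otherwise, CD3 engagement may be acting independently of the target.
5. Make sure C is high enough above the quantification limit to show further loss. Calculate 100 × (1 − T/C) with medians, and compare T with C by rank test.
6. Show all donors together, then flagged and unflagged separately. A flagged null says little about killing, whereas an unflagged null with ample signal is more informative.

Allow extra donors, as something like half might be flagged. That estimate rests on little evidence and may not hold for your compound, which your A/V values will tell you. Never discard a donor over a flag.

If a thaw yields poorly, omit A and use C/V, remembering that noise in C then enters both ratios and can exaggerate group differences. Even a clear RNA reduction falls short of proving clearance.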